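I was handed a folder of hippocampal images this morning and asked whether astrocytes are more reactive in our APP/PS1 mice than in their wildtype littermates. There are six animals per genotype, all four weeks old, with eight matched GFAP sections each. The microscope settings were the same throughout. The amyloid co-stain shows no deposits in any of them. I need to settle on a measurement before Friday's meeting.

The usual measure is total GFAP coverage, whose flaw is that clustering around plaques can be offset by GFAP loss elsewhere. Reports of that are mixed, so in plaque-bearing tissue I would check by also size-filtering the mask for clusters in each subregion. These young mice have no plaques, though, so total coverage will do. I will fix one threshold, check the masks against the images, and calculate 100 × summed positive area / summed region area for each animal. Then I will compare genotypes, accounting for litter.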